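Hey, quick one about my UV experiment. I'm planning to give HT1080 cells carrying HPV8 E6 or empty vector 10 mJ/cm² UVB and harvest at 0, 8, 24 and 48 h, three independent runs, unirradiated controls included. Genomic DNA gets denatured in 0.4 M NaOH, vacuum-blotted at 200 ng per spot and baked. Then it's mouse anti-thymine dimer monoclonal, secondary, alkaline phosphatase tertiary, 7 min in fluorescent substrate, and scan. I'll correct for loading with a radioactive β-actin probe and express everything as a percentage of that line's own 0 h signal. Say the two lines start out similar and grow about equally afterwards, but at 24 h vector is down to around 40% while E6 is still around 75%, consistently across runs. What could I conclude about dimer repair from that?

A dot blot reports how much antibody binds the dimers left in a fixed amount of DNA, so the signal falls as dimers are removed or diluted by replication. Your lines grow equally, so dilution can't explain the gap, and the actin probe covers loading.

With amplified detection I'd wonder about saturation, but 200 ng is an ordinary load, the UVB dose is modest, and the signal clearly has room to fall. More importantly, both lines start at the same level and share the same response curve. Flattening at the top would make both look slower to repair, but it couldn't turn equal amounts of remaining damage into 40% and 75%.

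So you could conclude that HPV8 E6 slows the removal of thymine dimers in HT1080 cells, consistent with impaired global nucleotide excision repair. By 24 h, the E6 cells have lost about 25% of their starting signal against 60% for vector. Your 48 h point will show whether they catch up or the damage persists.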